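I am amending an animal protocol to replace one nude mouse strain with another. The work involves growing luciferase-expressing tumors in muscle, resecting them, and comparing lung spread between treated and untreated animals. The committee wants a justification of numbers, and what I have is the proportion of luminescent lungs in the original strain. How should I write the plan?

Base the justification on histological incidence. The replacement strain may develop metastases just as often but keep them below the imaging threshold, in which case no group size will rescue a luminescence endpoint.

Request a pilot of about ten untreated mice, preferably beside the original strain, with resection at matched volume. Slower primaries should make you suspect smaller metastases. Image each lung, fix it regardless of signal, and score evenly spaced hematoxylin and eosin sections for presence, number and size of foci. Cut deeper into negative lungs to test your sampling.

With control incidence a from those sections, target treated incidence b, and mean m, request n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)² evaluable mice per arm. This provides 80% power at two-sided 5% significance, and comes to 42 for 60% versus 30%.

Tell the committee that evidence for this strain effect is sparse and inconsistent across labs. You will check it by counting how many histology-positive pilot lungs also glow, and rely on imaging only if the two agree well.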